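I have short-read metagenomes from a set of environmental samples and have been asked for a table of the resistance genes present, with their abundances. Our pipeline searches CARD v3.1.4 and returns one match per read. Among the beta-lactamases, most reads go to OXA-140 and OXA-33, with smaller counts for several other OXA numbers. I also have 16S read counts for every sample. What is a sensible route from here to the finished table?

The usual route is to make each top-hit name a row, but that can divide one gene among several rows, inflating richness and understating its abundance. In your release, OXA-140 (705 bp) and OXA-33 (768 bp) are identical over their lengths to OXA-4 (831 bp). Your two leading rows probably both represent OXA-4. Pooling them as OXA-1, the family's familiar member, would discard that clue.

1. Start with the references, since this changes the table most. Align those that received hits against their entire family, examining length alongside identity. Merge any wholly contained entry into the longer allele, even if that allele attracted few reads. If several alleles contain it, all remain candidates. Keep variants with independently supported differences separate.
2. Repeat the search with tied best hits retained, and divide the tied reads by all reads assigned to each entry. A perfect match says nothing about the allele unless it covers a distinguishing position.
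3. Assemble each sample, predict genes, and compare them with full-length references. Examine reference coverage and runners-up, because a partial entry can score 100% here too. Assign an allele only if the complete gene singles it out.
4. Map the reads back as nucleotides. Check for even depth and agreement at distinguishing positions, as a consensus can conceal a rarer allele.
5. Count every read once against the complete gene. For OXA-4, copies per 16S gene equal (gene reads / 831) / (16S reads / 16S length).
6. Compare length-normalized coverage of gene and contig. Agreement supports that context, a deeper contig suggests some copies lack the gene, and a deeper gene suggests additional contexts. Treat hosts inferred from flanking genes as tentative.

Give the table columns for family, supported allele, and merged labels. Wherever assembly fails, enter "OXA-1 family, most likely OXA-4."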